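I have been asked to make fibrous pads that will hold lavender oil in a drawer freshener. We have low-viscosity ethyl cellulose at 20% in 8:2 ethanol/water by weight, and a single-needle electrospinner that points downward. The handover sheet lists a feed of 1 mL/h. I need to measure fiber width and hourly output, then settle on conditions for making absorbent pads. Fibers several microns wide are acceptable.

I should try 100–150 mL/h, in the hood with the collector grounded. Creeping upward until the jet falters would stop me near 10 mL/h, yet spinning recovers well beyond that. I will therefore run 1, 10, 30, 60, 100 and 150 mL/h, however poor the middle looks. At the top, I expect a steady jet with its cone inside the needle, giving porous, bead-free microfibers more uniform than the slow-fed ones. This window rests on one formulation and rig, so I will confirm it by electron microscopy and dry weight.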